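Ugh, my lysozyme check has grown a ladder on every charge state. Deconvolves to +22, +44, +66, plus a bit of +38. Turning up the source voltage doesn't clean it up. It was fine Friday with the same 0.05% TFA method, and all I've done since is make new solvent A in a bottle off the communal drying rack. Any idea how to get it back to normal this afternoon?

That's sodium (+22 each) with a little potassium (+38), most likely from detergent or tap water residue in that bottle. Extra source voltage won't remove metal ions, so put it back to Friday's setting.

Discard the new solvent A and remake it with LC-MS water and your usual TFA, in a bottle kept for MS use that has never seen detergent. The water's original bottle is a good option. Rinse the inlet line and filter before they go in, or you'll carry the salt across.

Purge line A for five to ten minutes, then flush the column to waste at about 5% B for 20 to 30 minutes, since salts wash out best in water. Run a blank gradient and inject lysozyme, freshly diluted if the last sample was made up in the suspect solvent. You should be close to normal in an hour or two.

If the ladder is shrinking, keep flushing, and divert the first couple of minutes of each run to waste. If it hasn't changed, try unopened water and fresh TFA, then replace the inlet filter and clean the spray needle and source inlet. Once it's clean, label that bottle and keep it off the communal rack.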